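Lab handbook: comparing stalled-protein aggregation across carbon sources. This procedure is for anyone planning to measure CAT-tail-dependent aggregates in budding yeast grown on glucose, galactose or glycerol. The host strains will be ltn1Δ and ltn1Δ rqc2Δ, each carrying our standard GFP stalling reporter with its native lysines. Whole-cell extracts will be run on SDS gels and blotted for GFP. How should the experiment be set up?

1. Keep the standard reporter. Redesign matters when Ltn1 is present, because it marks stalled chains for degradation, and removing their lysines allows tails without guaranteeing visible aggregates. These hosts lack LTN1, so ordinary reporters suffice.
2. Clear lysates gently, for example for five minutes at 1,000 g, because aggregates pellet at 16,000 g.
3. Boil in SDS and blot right up to the wells, because aggregates migrate very slowly.
4. Confirm that the slow smear disappears in the double mutant, since Rqc2 adds the tails. Then compare carbon sources as planned.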